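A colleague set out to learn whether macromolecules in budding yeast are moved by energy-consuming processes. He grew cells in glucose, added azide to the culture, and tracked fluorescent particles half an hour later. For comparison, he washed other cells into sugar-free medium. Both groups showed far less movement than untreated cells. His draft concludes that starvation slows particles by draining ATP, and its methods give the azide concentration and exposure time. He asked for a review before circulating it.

The slowing produced by azide depends heavily on how the cells receive it. Direct addition gives about twice the reduction seen when the same dose follows a sugar-free wash. Washed, azide-treated cells have roughly the ATP level and cytosolic pH of starved cells, yet slow only modestly. Direct addition acidifies them further, so his resemblance to starvation may have another cause. The draft needs the following work.

1. Treat delivery as a variable. Run direct addition beside the washed protocol, then hold the chosen route constant and describe it in the methods.
2. For the washed arm, pellet log-phase cells and wash about five times in sugar-free medium, spinning for one to two minutes each time. Resuspend in 2% glucose medium containing 0.02% azide and wait 30 minutes.
3. Prepare untreated, starved and washed-then-refed samples at one medium pH. The refed sample reveals any effect of handling.
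4. Assay ATP with luciferase, read cytosolic pH with calibrated pHluorin, and measure cell volume. Use these values to judge whether treatments are equivalent.
5. Record a frame every 0.5 seconds for one minute. Obtain K from the slope of the ensemble mean square displacement across the first ten lags, and express slowing as 1 − K(treated)/K(untreated).
6. Titrate potassium sorbate to the measured cytosolic pH. In pH 5.0 medium, 2 mM gives about 6.4 and 8 mM about 5.9. Strong acidification also shrinks cells, so test shrinkage separately with 0.4–0.8 M NaCl, which barely alters ATP or pH.

If a matched control slows particles as much, ATP loss is unnecessary as an explanation. Starvation itself appears to act through volume loss and crowding.

The pH account remains correlative, and nobody knows why washing protects cells. The effect sizes rest on very few particle types, and mRNPs differ in acid sensitivity, so he should measure the gap with his own reporter and medium.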